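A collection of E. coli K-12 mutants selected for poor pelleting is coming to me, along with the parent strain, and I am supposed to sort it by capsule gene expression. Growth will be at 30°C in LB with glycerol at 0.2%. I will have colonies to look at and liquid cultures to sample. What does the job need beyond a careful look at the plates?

It needs a transcript measurement. In such K-12 mutants under these conditions, the most mucoid strain is the weakest expresser in broth. Sorting by appearance would underrate the less mucoid ones, which can be severalfold higher after a day of growth.

First I have to avoid pouring my cells away, because the polymer attached to them hinders pelleting, markedly so at 24 hours. I will give 1 ml of each culture, parent included, 10 minutes at 3,300 × g and compare turbidity halfway down the tube with its starting value. Anything that clears and pellets like the parent can be harvested at that setting or above. With anything else, I will retain the liquid, attempt more force for longer, and check that the cells really came down.

Then I will run quantitative reverse-transcription PCR on exponential and 24-hour samples, as the order can differ between them. My score is the ratio of the capsule transcript wza to 16S rRNA, divided by the parent's ratio. I will sort the collection on that score and present it as expression only.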